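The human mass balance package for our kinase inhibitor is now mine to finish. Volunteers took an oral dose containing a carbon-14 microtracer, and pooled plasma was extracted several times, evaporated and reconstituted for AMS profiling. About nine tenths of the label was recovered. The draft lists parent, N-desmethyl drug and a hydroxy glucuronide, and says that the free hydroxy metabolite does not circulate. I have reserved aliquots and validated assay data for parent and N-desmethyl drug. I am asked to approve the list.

I cannot approve it until someone has looked at fresh plasma. Hydroxylation alongside demethylation makes me think of an N-hydroxymethyl intermediate, which could have collapsed into N-desmethyl drug on the bench without costing us any label. For now, I am changing the wording to "not detected in processed extracts."

My main request is prompt high-resolution LC-MS of reserved aliquots across the pooling window, prepared by one cold precipitation and never dried. The AMS extract goes in the same sequence. I want metabolite-to-parent ratios for every previously seen metabolite, especially at +15.995 and −14.016 Da, with retention times and spectra confirmed. Should the hydroxy peak turn up only in the aliquots, it joins the list unquantified, and the N-desmethyl value gets a footnote as a possible combined total.

I can also divide assay AUC by radioprofile AUC over matching intervals. A distinctly lower ratio for N-desmethyl than for parent would suggest inflation, but agreement would not clear us, since both methods might cause conversion. My concern rests on experience with a single drug, so I will wait for the aliquots before claiming anything.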